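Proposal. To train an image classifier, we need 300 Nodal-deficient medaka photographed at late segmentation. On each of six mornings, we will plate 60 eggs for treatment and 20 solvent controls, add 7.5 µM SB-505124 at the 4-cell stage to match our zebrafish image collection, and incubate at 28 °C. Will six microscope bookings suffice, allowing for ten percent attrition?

Review. The arithmetic gives 324 treated embryos, but it assumes that a dosing schedule will be as survivable in a second species as in the first. Developmental windows of tolerance need not line up. When they don't, losses are built into every batch, and an allowance for occasional deaths won't cover them.

That applies to your morning additions. Medaka treated with SB-505124 before they become blastulae are reported to disintegrate. The cause and exact frequency are unknown, so there is no sound correction to the egg count. You risk wasting the bookings, or teaching the classifier that debris signifies Nodal deficiency.

Rebuild the day around a later addition. Plate in the morning without inhibitor, return 6–8 hours after fertilization, and select stage 10–11 embryos by morphology. Add the 7.5 µM then, before gastrulation, and maintain it through imaging. This gives intact embryos with missing somites, severe central nervous system defects and frequently cyclopia. Use the first batch to measure the yield of intact, affected embryos, logging disintegration separately, and set the number of bookings from that yield.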